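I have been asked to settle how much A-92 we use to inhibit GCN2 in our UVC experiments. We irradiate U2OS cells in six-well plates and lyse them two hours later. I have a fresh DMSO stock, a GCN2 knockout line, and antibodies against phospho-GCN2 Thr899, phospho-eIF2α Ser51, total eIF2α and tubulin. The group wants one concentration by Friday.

What do I need the drug to stop? It must stop eIF2α phosphorylation. Thr899 is tempting, but that autophosphorylation can survive doses that already block the substrate. If I chased it, I might discard a working drug or reach concentrations that raise phospho-eIF2α themselves. That could take only a few times the useful dose.

So I need twelve wells: vehicle and 1.25, 2.5, 5, 10 and 20 µM, each with and without UVC, harvested at our usual time. The unirradiated wells will separate drug-induced stress from incomplete inhibition.

For each lane I will calculate R, phospho-eIF2α over total eIF2α, using tubulin to check loading. The fraction remaining is (R with UVC and drug − R with vehicle alone) / (R with UVC and vehicle − R with vehicle alone). I want the lowest dose that puts this near zero without lifting its drug-only lane above baseline, however dark Thr899 stays.

Other labs have had mixed results, so I should check this here. I will irradiate the knockout alongside and see whether it shows similar suppression.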